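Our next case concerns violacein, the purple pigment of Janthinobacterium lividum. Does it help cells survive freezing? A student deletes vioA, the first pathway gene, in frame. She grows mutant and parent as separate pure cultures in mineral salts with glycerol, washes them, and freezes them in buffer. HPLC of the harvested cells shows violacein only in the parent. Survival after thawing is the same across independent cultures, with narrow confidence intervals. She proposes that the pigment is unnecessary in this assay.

Look at what surrounds these cells: salts, glycerol and then buffer, with no other organism present. That tells us how far we can trust the deletion.

An early block can mislead you when the phenotype is measured in soil, on a host or in a community. The later enzymes remain, and an intermediate arriving from outside may let them finish a product that was missing in culture. In those settings you would delete a downstream gene and feed the intermediate before dismissing the compound.

But what could supply an intermediate here? The medium contains none, and the parent grows in another flask. She also measured the pigment in the same harvest that went into the freezer, so her chemistry describes the cells whose survival she counted.

She can therefore go ahead with the ordinary reading. She should report the survival difference with its confidence interval, state the detection limit, and conclude that violacein is dispensable for freezing survival under these conditions. She needs no further mutant or feeding experiment.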